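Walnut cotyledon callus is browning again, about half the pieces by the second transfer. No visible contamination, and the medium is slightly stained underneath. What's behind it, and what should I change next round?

This is most likely phenolic oxidation. Wounded walnut tissue releases juglone and other phenolics, which stain the medium and poison the callus.

Next round, move explants to fresh medium after one or two days and again at a week, then subculture every 10 to 14 days. Keep them dark at about 23 to 25°C. Cut with a sharp blade under sterile ascorbic and citric acid (100 and 150 mg/L), and transfer only pale callus, in generous clumps.

Compare plates with and without 0.5 to 1 g/L PVP. Activated charcoal at 1 g/L is a fallback, but it also binds your growth regulators. If browning persists without much staining, try DKW medium if you're on MS, or lower the cytokinin. Keep brown pieces a little longer, as they often sprout healthy tissue.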